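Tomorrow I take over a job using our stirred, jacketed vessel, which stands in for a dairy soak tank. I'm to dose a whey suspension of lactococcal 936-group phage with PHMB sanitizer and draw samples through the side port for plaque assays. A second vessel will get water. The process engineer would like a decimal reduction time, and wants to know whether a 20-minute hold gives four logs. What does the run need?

Ordinarily I'd pick one countable plate per time, fit a line to log titer and take the decimal reduction time from its slope. That assumes a steady decline. With PHMB, these phages can give titers that dip, rise and differ between dilutions, and a regression would hand me a slope regardless. I need to see whether the counts hold together before fitting anything.

I'll start both vessels at about 10⁷ plaque-forming units (PFU) per mL with 1% whey in the final mixture, and run doses on either side of the label strength as well as at it. I'll premix phage and whey for 2 minutes, take a sample, then add four volumes of sanitizer or water. That first titer gets divided by five.

At 2, 10, 20 and 30 minutes, I'll flush the port and put 20 µL straight into 980 µL neutralizer. My first try will be M17 plus 3% Tween 80, 3% sodium thiosulfate, 0.3% L-cysteine and 0.3% L-histidine.

Active PHMB reaching the lawn may hold down plaques, so I'll also spike water and already neutralized sanitizer with the same amount of phage. A clear deficit in the second tube means reworking the neutralization and repeating.

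Each sample gets an unbroken tenfold series in double-layer agar, carried further than the first plate I expect to be blank. Each plate gets its own titer: plaques × 50 ÷ (mL plated × dilution as a fraction).

If neutralization passes and the titers are consistent, I'll report the log reduction in PFU, adding a decimal reduction time if the decline is log-linear. If they rebound or diverge by more than the water vessel's scatter, the engineer gets only minimum survival, the highest well-supported titer at 20 or 30 minutes. Wherever survivors are clearly above 0.01% of the water vessel's titer, I'll reject the 20-minute hold at that dose.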